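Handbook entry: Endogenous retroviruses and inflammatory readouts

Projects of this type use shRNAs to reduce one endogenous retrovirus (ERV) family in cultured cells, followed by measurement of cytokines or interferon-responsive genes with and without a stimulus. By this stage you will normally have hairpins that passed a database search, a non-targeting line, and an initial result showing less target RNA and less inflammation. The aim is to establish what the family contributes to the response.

Validation must include ERV families that you did not target. They can decline despite having no match to the hairpins, so a clean search and a lowered target can lead you to overstate one family's role. One possible reason is that ERV double-stranded RNA sustains interferon and NF-κB signaling, which in turn drives other ERV promoters.

1. Assemble a panel of around five expressed or inducible families, with distant relatives among them. This choice matters most, because an effect carried by signaling need not follow sequence similarity. For human monocytes lacking expression data, HERV9NC, HERV4 and HERVK3 are starting points.
2. Align each family's copies, cluster them, and prime in the least variable regions to cover many copies. Exclude primers that amplify the target, as they would mimic a wider knockdown.
3. Put the panel on your first validation plate. Keep hairpins separate to reveal disagreement, test resting and stimulated cells, and add no-reverse-transcriptase controls because ERV DNA is abundant.
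4. Express what remains as 2^(−ΔΔCt), where ΔΔCt is the reference-normalized Ct in knockdown cells minus that in non-targeting cells. Declare a family spared only when its confidence interval excludes a meaningful reduction, because a nonsignificant result may simply be imprecise.
5. If the panel drops, write that the phenotype follows reduced expression of several families after targeting one. The target need not supply most of the active RNA. A steady panel supports specificity only among its members.
6. Assess double-stranded RNA by immunoprecipitation, comparing each affected family with input. Add strand-specific reverse transcription, because routine assays hide which strand predominates.
7. To probe feedback, block signaling in controls and restore it in knockdowns, looking for the other families to decrease and recover, respectively. This test has not been validated. Matching results from independent hairpins cannot exclude feedback, since each would provoke it.

Cross-family decreases rest on little evidence, and off-target silencing remains an alternative explanation, so let your own panel decide. It is less important for claims confined to the target's RNA or protein.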